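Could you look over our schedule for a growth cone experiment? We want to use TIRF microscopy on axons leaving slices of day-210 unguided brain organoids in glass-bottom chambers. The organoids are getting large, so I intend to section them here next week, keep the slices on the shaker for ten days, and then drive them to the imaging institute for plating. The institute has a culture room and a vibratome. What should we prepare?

Take the organoids over whole and cut them at the institute on the day you plate. TIRF only sees structures very close to the glass, so you need attached tissue sending axons along it. After ten days on a shaker, slices may look healthy yet fail to stick.

Waiting will mean some core necrosis. That is easier to live with, as the dead material usually falls away and the remaining ring can still sprout.

1. Book their vibratome about five days before imaging, and pick your smaller organoids.
2. Have the chambers treated overnight with 0.1 mg/mL poly-D-lysine, rinsed and dried. On arrival, apply Matrigel for an hour at 37°C, then rinse with saline.
3. Cut 200–250 µm sections from 3% low-melt agarose in ice-cold buffered saline.
4. Rest them in the incubator for only 1–3 hours, then transfer those with healthy edges using a wide-bore tip.
5. Add medium gently and confirm attachment when refreshing it two days later.

The tolerable delay is poorly defined. Try holding a few spare slices alongside the fresh ones before planning future trips around precut tissue.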